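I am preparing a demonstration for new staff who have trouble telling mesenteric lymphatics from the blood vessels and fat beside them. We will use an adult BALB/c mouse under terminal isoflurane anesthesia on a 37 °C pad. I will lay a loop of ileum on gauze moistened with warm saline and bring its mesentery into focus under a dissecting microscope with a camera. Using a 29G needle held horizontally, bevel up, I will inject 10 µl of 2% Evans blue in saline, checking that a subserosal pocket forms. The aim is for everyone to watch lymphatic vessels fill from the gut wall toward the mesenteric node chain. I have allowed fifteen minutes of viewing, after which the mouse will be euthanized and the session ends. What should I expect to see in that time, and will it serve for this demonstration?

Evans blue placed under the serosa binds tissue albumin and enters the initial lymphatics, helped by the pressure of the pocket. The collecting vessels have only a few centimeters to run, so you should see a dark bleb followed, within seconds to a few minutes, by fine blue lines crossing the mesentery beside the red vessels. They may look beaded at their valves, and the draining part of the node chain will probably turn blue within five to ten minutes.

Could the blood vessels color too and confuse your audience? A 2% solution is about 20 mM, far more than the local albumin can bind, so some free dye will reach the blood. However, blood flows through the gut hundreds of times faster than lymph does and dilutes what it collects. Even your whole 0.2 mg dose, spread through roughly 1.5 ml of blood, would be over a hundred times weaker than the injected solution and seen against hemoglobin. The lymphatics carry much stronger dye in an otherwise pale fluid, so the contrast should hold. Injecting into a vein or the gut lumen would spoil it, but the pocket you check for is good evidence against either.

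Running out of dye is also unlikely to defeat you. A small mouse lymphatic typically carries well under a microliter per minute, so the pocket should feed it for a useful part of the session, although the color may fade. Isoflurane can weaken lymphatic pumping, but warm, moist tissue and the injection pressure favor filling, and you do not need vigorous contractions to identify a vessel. With so much dye available, will the color stay near the pocket? It may well not. Limited experimental evidence suggests that 2% Evans blue in the gut tends to spread along the wall and through neighboring lymphatics and nodes, to an extent I could not calculate from the dose. That would matter if you wanted to assign one patch of ileum to one node. Your aim is only to show what lymphatics look like beside blood vessels and fat, and any additional blue channels are further examples.

Expect clear blue lines running toward the node chain within the first few minutes, with some stretches hidden by fat and a broader stained area as the session goes on. Fifteen minutes should be ample, and the plan will serve as it stands. Have everyone looking at the screen before you inject, since the first filling can be quick.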